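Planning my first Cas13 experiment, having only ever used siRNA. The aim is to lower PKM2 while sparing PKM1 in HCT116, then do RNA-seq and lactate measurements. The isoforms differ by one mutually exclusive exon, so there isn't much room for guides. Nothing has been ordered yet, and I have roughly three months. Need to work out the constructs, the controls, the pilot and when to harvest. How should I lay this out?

I would use hfCas13d, a high-fidelity CasRx, even if it costs a little knockdown. PKM2 is abundant, so it activates a lot of enzyme, which then cuts bystander RNAs. Standard CasRx and even DjCas13d, another high-fidelity option, can shift hundreds of genes this way while RNA integrity scores stay high. The ranking varies between labs, so check it in your pilot. Order hfCas13d with the standard enzyme for comparison, both with fluorescent markers, plus a U6 guide vector.

Put the guides in exon 10, which is specific to PKM2, whereas PKM1 uses exon 9. Its 167 nucleotides leave enough room. Choose five or six 23-nucleotide spacers with TIGER or cas13design, including the exon junctions in your search, and reject close matches to exon 9 or other transcripts.

For controls, use two non-targeting guides, catalytically dead CasRx with your best guide, and an exon 10 siRNA. The first two don't trigger collateral cleavage and cannot correct for it, so confirm key hits with the siRNA, which is also a ready fallback.

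Spend weeks 1 to 3 ordering, cloning and validating isoform-specific qPCR, then pilot in weeks 4 to 6. Start with 500 ng total DNA per well of a 24-well plate, and measure both isoforms by qPCR at 48 hours and western blot at 48, 72 and 96 hours. Take forward two guides giving at least 70 to 80% knockdown without lowering PKM1. Reject combinations that damage rRNA on a Bioanalyzer or dim the fluorescent marker at 24 to 48 hours relative to the same enzyme's non-targeting controls, though passing both doesn't prove specificity. PKM1 starts low in HCT116 and may rise, since nuclear CasRx can affect splicing. If fewer than about 70% of cells transfect, sort them. Inducible lentiviral lines are more uniform, but would cost you about a month.

Run four independent replicates in weeks 7 to 9. I would expect to harvest at 72 hours, or 96 if the protein lingers. For lactate, switch to fresh medium with dialysed serum four to six hours beforehand, since ordinary serum contains lactate. Include a cell-free blank and normalise to cell counts from parallel wells. The change may be modest, as residual pyruvate kinase can sustain glycolysis.

Extract RNA from the wells you sampled for lactate, and sequence about 30 million read pairs each. Book the sequencing now, because it will take most of your last three weeks.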